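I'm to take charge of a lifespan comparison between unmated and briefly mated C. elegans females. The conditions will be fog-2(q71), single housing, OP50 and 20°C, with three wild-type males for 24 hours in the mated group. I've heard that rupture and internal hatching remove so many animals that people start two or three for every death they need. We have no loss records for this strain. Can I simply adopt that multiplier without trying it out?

My conditions match the ones the advice covers, so it is a sensible basis for ordering supplies. I should expect over half of the unmated females to rupture and about half of the mated ones to die with larvae hatching inside. That leaves 40–45% dying of old age, roughly half the yield of a normal hermaphrodite assay.

But results differ between labs, and I have no rates of our own. If ours are worse, I would find out weeks into the main run. So the multiplier does need a check first.

I'll start with the deaths required. For 80% power at two-sided 5% significance, I need about 16 × (standard deviation / difference)². Supposing a standard deviation of 3.5 days and a difference of two, that is 49 per group. Dividing by 0.45 or 0.40 gives about 110–125 females, and a cautious 0.33 gives about 150. Failed matings come on top of that, so I'll count those separately.

Next comes the pilot, with about 30 unmated and 30 mated females side by side. I must follow them until death, since stopping early would miss later losses. Then I'll divide 49 by each group's own retention and add a margin, because 30 worms give only a rough rate.

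I need the exclusion rules written before I score anything. Rupture will mean that the intestine has extruded through the vulva. Every loss gets a day and a cause, tabulated by group, because matching totals could conceal quite different fates.

Even with ample numbers, my lifespans will describe only females that avoided rupture and hatching. More worms can't fix that bias. I'll state the restriction and rerun the comparison with both events treated as deaths.

I'll order for 150 per group, set up the pilot now, and commit to the full cohort size once it finishes.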